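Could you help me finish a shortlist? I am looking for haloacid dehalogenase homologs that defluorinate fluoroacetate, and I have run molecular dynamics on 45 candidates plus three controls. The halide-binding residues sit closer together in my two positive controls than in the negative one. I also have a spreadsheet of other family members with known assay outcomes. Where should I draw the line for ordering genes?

Gaps like yours arise easily when a few controls are drawn from overlapping groups. Pocket tightness does not reliably distinguish defluorinators, so any cutoff could discard active enzymes. Clade membership fails too. Specificity partly lies outside the active site, especially in the C-terminal tail.

Align your spreadsheet's positives and negatives with the candidates, keeping the ends. One-hot encode the variable columns, train a random forest on the assay outcomes, and order diverse high scorers plus a few lower ones. This approach is only lightly validated, so check it on withheld sequence clusters and assay your picks.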